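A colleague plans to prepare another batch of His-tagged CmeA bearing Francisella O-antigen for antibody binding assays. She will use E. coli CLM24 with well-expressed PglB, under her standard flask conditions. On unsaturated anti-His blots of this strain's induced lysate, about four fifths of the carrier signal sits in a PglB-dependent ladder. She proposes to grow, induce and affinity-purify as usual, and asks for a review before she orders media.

The plan is sound. The one question worth raising is whether the host needs more engineering, because CLM24 is a W3110 derivative that lacks waaL but retains the wbb genes. When PglL transfers Klebsiella O2 in W3110 ΔwaaL, the leftover wbbH-wbbL block can hold conversion to about a tenth, and deleting it can bring that to about nine tenths.

That deletion is worth trying when little carrier is glycosylated even though the cells make the polysaccharide. Here, four fifths is already glycosylated. PglB with Francisella O-antigen and CmeA is a combination for which deleting waaL is enough. Her figure also comes from unsaturated blots of lysate, so it describes the carrier before purification could enrich any form of it. Another knockout would cost time, with no established benefit for this enzyme and glycan.

The batch needs only her normal routine:

1. Grow and induce the existing strain under the standard conditions, along with a small control culture lacking PglB.
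2. Run whole-cell lysates side by side and probe for the His tag, keeping the exposure below saturation.
3. Identify the ladder above unmodified CmeA, which should be missing from the control.
4. Divide the ladder signal by the sum of the ladder and the unmodified band, and enter that fraction in the batch record.
5. Affinity-purify the protein and record the yield per litre.

Keeping the induction conditions unchanged is sensible, since weak PglB expression gives very little glycosylation and her present conditions clearly provide enough enzyme. She should order the media and make the batch in CLM24 as proposed.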